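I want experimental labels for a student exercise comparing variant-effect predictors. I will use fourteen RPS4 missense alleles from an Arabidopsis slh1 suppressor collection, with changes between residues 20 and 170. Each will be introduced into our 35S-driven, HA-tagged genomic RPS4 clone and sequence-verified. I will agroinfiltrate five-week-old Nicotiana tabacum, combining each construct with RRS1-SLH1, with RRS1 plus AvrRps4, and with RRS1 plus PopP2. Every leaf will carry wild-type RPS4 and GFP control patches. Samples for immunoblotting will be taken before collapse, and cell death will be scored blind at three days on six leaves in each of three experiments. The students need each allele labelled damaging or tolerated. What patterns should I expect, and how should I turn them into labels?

Most of these alleles should reduce or abolish cell death with RRS1-SLH1, because they were recovered for suppressing that very response. The changes lie in or around the TIR signalling domain, so I expect many to fail with AvrRps4 and PopP2 too, although some may retain one response. Poor infiltration or an unresponsive leaf could imitate loss of function, but replication and wild-type patches cover that. The blots will show whether a failure accompanies low protein, which counts as damaging either way.

A dead patch is more ambiguous. Overexpressed RPS4 can kill tobacco cells without an effector, and although RRS1 normally restrains this, a TIR substitution could weaken that restraint. Neither wild-type RPS4 nor GFP would reveal this in a mutant. The 35S promoter could also push a weak allele past the threshold for collapse, so it would look normal despite having failed in Arabidopsis.

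That leaves a larger risk for the exercise. Unless a line owes its suppression to another mutation, all fourteen alleles are already selected as damaging. Any that I call tolerated could simply be partial defects hidden by overexpression, and I would penalize predictors for getting them right. If all fourteen fail, a predictor that calls everything damaging scores perfectly. I am fairly confident that this collection alone cannot supply both classes.

I will keep the assay, add a comparable number of natural missense variants from the same region in accessions with functional RPS4, and include an RRS1-only patch for every construct. Alleles reproducibly weaker than wild type in any combination, or causing death with RRS1 alone when wild type does not, will be labelled damaging. Natural variants matching wild type throughout will be labelled tolerated in this assay. Suppressor alleles that look normal will stay out of the students' scoring set as unresolved.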